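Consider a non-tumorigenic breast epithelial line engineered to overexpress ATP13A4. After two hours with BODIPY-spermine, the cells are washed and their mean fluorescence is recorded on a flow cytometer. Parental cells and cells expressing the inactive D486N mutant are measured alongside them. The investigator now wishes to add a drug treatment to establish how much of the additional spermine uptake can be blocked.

Pretreat all three lines with 10 µM methylglyoxal bis(guanylhydrazone) (MGBG) for 30 minutes before adding the probe, and include vehicle controls. MGBG competes for uptake and should dim the wild-type overexpressers while barely affecting the other lines. The customary inhibitor, benzyl viologen, is unreliable here. Although it can suppress native uptake in breast cancer cells, expect these overexpressers to stay as bright as with vehicle, falsely implying that ATP13A4 contributes nothing. Confirm viability, since overexpression sensitizes cells to MGBG. This guidance rests on a single overexpression background, so test both compounds in any new line.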